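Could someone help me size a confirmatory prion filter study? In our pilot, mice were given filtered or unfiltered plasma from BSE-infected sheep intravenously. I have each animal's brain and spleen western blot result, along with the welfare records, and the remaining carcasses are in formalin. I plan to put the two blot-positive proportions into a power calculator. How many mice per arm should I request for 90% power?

**Best answer:** Rescore the pilot first, because those proportions could exaggerate the effect and leave you underpowered. Blood-exposed mice, including healthy old survivors, can have abnormal prion protein (PrP) visible only on spinal cord immunohistochemistry. Others develop transmissible neurological disease without detectable abnormal PrP. Plasma seems to favour both forms, although the evidence is narrow and your archive is the best check.

Recover the cord from every carcass. Immunostain cervical, thoracic and lumbar levels, plus any fixed brain and spleen, alongside positive and aged uninfected controls. Score vacuolation blind against the aged controls.

Then count cases three ways: blot-positive mice, mice with abnormal PrP anywhere, and those plus mice with unexplained neurological signs or lesions. An otherwise negative mouse without usable cord is indeterminate.

For each count, calculate efficacy as 1 − (filtered attack rate ÷ unfiltered attack rate), with a confidence interval. Run your power calculation on each pair of rates and budget for the most demanding. If protection disappears as the definition widens, reconsider the study before requesting animals.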